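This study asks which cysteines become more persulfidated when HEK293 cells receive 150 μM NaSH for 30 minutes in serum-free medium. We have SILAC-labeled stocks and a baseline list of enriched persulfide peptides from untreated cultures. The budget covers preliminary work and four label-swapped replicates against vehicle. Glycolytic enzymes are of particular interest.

This pulse may raise almost no sites, and NaSH data alone could not distinguish that outcome from assay failure. Our pilot will therefore add 200 μM Na₂S₄ for 30 minutes, a polysulfide treatment expected to raise most sites. Ratios will be divided by the non-cysteine input median.

A NaSH shift will trigger the full study. A shift with polysulfide alone will mean no detectable NaSH induction and prompt dose and time trials. No shift in either will prompt troubleshooting. Other labs see total persulfidation rise in different cells after 1 to 24 hours, an unexplained difference, so we will cross-check matched cultures by tag-switch gel.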